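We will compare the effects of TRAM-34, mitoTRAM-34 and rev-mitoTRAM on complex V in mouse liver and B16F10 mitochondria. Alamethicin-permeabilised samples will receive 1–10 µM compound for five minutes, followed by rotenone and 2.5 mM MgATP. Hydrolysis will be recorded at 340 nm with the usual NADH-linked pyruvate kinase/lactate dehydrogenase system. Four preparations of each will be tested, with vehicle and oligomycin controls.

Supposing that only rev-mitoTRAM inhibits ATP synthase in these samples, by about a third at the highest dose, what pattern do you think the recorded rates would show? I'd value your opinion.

I start with what makes the absorbance fall. Each ADP released leads to oxidation of one NADH, so the downward slope reports ATP hydrolysis. Rotenone blocks NADH consumption by complex I, while alamethicin gives substrates access and abolishes the membrane potential. The targeted compounds therefore cannot accumulate electrophoretically or speed hydrolysis by uncoupling.

Could a compound inhibit pyruvate kinase or lactate dehydrogenase and mimic complex V inhibition? I would need it to remove most of their activity, because they are normally supplied in large excess. With roughly tenfold or greater spare capacity, even halving that activity would mainly lengthen the initial lag. I see no particular reason for such strong inhibition at 10 µM, and adding ADP at the end would readily confirm that the detection system remains fast.

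I also wonder about other ATPases, especially in the B16F10 preparations. They would dilute the percentage effect, but the oligomycin control measures their contribution. If, for illustration, 80% of the rate were oligomycin-sensitive, losing a third of that would lower the total by about 27%.

So I expect rev-mitoTRAM to make the slopes progressively shallower in both liver and B16F10 mitochondria, leaving about two-thirds of the vehicle's oligomycin-sensitive rate at 10 µM, with little change likely at 1 µM. TRAM-34 and mitoTRAM-34 should stay near vehicle throughout, and oligomycin should give much the lowest rate. Absolute rates may differ between sources, but the pattern should match after background subtraction and normalisation.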